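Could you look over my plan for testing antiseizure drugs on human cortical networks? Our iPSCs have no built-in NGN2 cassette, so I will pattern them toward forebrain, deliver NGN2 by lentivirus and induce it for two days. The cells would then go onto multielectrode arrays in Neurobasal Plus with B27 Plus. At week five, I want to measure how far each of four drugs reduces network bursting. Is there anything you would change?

Neurons can fire well while having the wrong regional identity, so bursts on an array cannot tell you that a network is cortical. That matters for your plating medium. In human iPSC lines with inducible NGN2, going directly into Neurobasal Plus/B27 Plus after two days of induction raises posterior genes such as HOXA1 and lowers mRNA for the cortical marker TBR1, despite earlier forebrain patterning. In those lines, holding Plus back for a week avoids most of the change, and the cultures still become active.

The effect has not been established with viral delivery, but your cells will meet the same medium at a similar age, and postponing it costs very little.

Keep your patterning step, because the choice of medium will not make forebrain neurons by itself. Seed the arrays in standard Neurobasal with retinoid-free B27, and use that for all feeds during the first week, with neither Plus component. Seven days after seeding, move to Neurobasal Plus/B27 Plus, then test your four drugs at week five.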